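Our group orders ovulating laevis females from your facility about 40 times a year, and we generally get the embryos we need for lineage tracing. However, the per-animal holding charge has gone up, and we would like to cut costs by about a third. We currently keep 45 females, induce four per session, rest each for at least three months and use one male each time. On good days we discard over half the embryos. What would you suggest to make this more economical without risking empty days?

I'd induce three females per session and reduce the colony to about 32. You currently use 160 inductions a year, and three per session needs 120. With three months' rest, 30 females is the bare minimum, so 32 leaves a little slack and cuts female holding costs by nearly 30%.

Alternatively, where sessions fall a week apart, induce the same four females for both, then rest them for three months. Pairing most sessions lets 30 females cover the year. The ovary holds enough oocytes for a second full clutch, but fewer eggs may cleave, so plan on two-thirds of the usual proportion and fertilise 1.5 times as many. Your surplus should cover that on good days. The size of the drop is uncertain, so check it alongside rested females first. This needs ethical approval, since the second ovulation adds stress and lifelong effects are unknown.

Before giving up any animals, try your chosen schedule for eight to ten sessions, and check your records for how often only one of the four gave usable eggs. Those days determine your risk more than the surplus on good days does. Keep the most reliable layers, rehome or retire the repeatedly poor ones, and rotate by individual ID. Priming with about 50 units of hCG a few days ahead helps if failure to lay is the usual problem.

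The remaining saving can come from males. Testes keep for about a week at 4 °C, so one male can cover neighbouring sessions or two groups, and frozen sperm makes a useful backup. Check motility before fertilising.

If neither schedule proves reliable, keep four but combine experiments into about 30 sessions a year, which needs the same 32 females. Staggering fertilisations and holding embryos at 14 to 16 °C lets you inject more of each good clutch. Sharing induction days with another group also provides cover at no extra cost.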